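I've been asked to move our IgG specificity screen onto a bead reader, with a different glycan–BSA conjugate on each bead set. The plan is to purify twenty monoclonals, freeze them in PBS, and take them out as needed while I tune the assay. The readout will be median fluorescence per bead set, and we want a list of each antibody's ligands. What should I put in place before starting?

Most people would first confirm a monomer peak by analytical SEC. Yet on neoglycoprotein arrays, IgG frozen in PBS can look normal by SEC while gaining selective-looking false signals with each cycle. That is reason to check my beads. I'll include DNP-BSA and Kdo trisaccharide conjugates, though different spots may be vulnerable here. I'll compare unfrozen IgG with portions frozen plain or in 0.2 M trehalose, matching concentrations and my expected thaw count. Meanwhile, stocks get one volume of 1 M trehalose per four before freezing, and I'll flag any bead set that plain freezing lights up.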